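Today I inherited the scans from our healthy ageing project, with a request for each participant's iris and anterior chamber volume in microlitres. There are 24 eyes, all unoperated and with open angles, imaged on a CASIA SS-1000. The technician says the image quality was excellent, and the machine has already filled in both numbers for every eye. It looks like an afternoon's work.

Those numbers depend on outlines that nobody has checked. Excellent images still lose signal behind iris pigment, and the pupil edge still blends into the lens. I expect each iris to be missing roughly 3-3.5 µL, whereas each chamber should be only about 1% too large.

Since individual values are wanted and the loss varies by eye, I will retrace instead of adding a constant. The root comes first, extended to the ciliary body junction on every slice. After that I will fix the pupil margin, posterior pigment border, angle apex and front lens surface, and get a colleague to check my lines.

For N evenly spaced full-width slices, I will multiply each half-slice's area by its centroid's distance from the scan axis, add all 2N products, and multiply by π/N. If an iris gets smaller or a chamber shifts more than a few percent, I will revisit my tracing. My report should say that the root remains a judgement call. This will take longer than an afternoon.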